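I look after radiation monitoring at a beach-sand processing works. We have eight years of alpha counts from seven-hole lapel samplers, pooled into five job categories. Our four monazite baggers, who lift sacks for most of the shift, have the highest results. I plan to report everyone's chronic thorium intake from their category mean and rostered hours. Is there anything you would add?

Add repeated 24-hour urine ICP-MS for the baggers, because category means can underestimate their intake severalfold. Confirm that expected excretion exceeds detection limits and unexposed controls' levels. Intake in Bq/day is background-corrected excretion divided by the ICRP Type S prediction for 1 Bq/day over their employment. Compare this with air figures for matching years, and investigate persistent differences before reassessing anyone. Also measure particle size, since your heads can miss half of coarse dust, sample each bagger separately, and use 1.7 m³/h for heavy lifting. Do not apply a universal correction factor.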